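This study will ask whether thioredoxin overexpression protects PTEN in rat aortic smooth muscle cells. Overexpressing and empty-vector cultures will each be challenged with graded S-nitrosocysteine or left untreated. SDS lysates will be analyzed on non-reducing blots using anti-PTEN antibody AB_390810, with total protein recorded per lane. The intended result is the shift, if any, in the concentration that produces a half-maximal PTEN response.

Curves will not be fitted to oxidized/(oxidized + reduced) by default. This antibody detects oxidized PTEN poorly under these conditions, so that ratio understates oxidation and can displace the fitted midpoint. No correction factor is established.

All lysates, including controls, will be divided and shaken for 30 minutes at 25°C with or without 20 mM DTT. Aliquots will be quenched in non-reducing sample buffer containing 100 mM maleimide and loaded equally on one gel. Signals will be normalized to total protein, because summed PTEN declines as the oxidized form escapes detection.

At each concentration, the summed bands without reductant will be compared with the DTT signal. Failure of DTT to restore the control level will prompt a search for protein loss, irreversible oxidation or incomplete reduction before fitting.

Given the expected shortfall and full restoration, the response will be 1 − (treated reduced band/untreated reduced band), calculated from no-reductant lanes within each group. Protection will be judged by the shift in the concentration giving half-maximal loss of reduced PTEN, an index rather than a calibrated oxidized fraction.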